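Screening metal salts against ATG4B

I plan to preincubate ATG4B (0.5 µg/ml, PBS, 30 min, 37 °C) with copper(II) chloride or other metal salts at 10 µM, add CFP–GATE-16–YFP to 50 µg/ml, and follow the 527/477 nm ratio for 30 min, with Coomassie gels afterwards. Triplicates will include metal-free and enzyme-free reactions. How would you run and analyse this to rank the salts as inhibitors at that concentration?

Let's put the amounts side by side. We have roughly 11 nM enzyme, 0.7 µM reporter and 10 µM metal, so the metal exceeds enzyme about 900-fold and reporter about 14-fold. Protein binding is unlikely to exhaust it, although phosphate can complex or precipitate some metals. Our ranking will therefore describe 10 µM added salt in PBS.

Could copper act on the reporter instead? Mimicking strong inhibition would require making most reporter molecules uncleavable. There is enough copper numerically, but it would need to obstruct recognition or aggregate the protein, whereas ATG4B has an obvious target in its catalytic cysteine and meets the metal first. Enzyme inhibition is much likelier. Some fluorescence quenching is plausible, but enzyme-free wells containing each salt will reveal it, and the gels measure cleavage independently of fluorescence.

Next comes speed. Each enzyme has only about 65 substrates to cut. Assuming a rough catalytic efficiency of 100,000 to 1,000,000 per molar per second, the substrate half-life would be about ten minutes to one minute. Even a substantially inhibited reaction could finish by 30 minutes, so we need the early time course to separate the salts.

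We would use fresh salt stocks, keep EDTA and DTT out, add reporter with little dilution, and read immediately every 20 to 30 seconds. If a metal-free pilot is too fast to resolve, we lower the enzyme concentration throughout. We then convert the signals to fraction cleaved using intact and fully cleaved reporter with each salt, and fit initial rates or the progress curves. Percentage inhibition is 100 × (1 − rate with metal/rate without), after subtracting enzyme-free drift. We rank on that, treating salts with no measurable activity as tied, and confirm with gels, including an aliquot stopped while the control is only partly cleaved. Run this way, the plan should give a sound ranking.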